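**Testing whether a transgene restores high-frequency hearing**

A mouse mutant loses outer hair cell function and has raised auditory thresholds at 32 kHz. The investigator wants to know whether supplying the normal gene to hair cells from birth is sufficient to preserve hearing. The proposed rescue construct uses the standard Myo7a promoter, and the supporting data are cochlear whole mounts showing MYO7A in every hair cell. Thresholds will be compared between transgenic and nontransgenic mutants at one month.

A rescue experiment is interpretable only if the transgene reaches the affected cells. High frequencies are detected toward the cochlear base, where the standard Myo7a promoter is essentially inactive in outer hair cells. Continued deafness could therefore be blamed on a perfectly functional cDNA.

The promoter represents the canonical isoform, which is abundant in inner hair cells and declines from modest levels in apical outer hair cells to almost nothing basally. Antibodies conceal this gradient by also recognizing other isoforms, probably including one from a downstream start. The gradient persists at one month, so waiting will not remove it.

Use CAG followed by a loxP-flanked stop cassette, the rescue cDNA and polyA, activated by Atoh1-Cre. Prestin drivers and Myo15-Cre begin too late for expression from birth. This replacement rests on general practice and needs checking in newborns and at the hearing test age. With imaging settings fixed, count transgene-positive inner and outer hair cells separately in each turn, and divide their signal by MYO6 staining. Interpret the thresholds only after confirming expression in basal outer hair cells.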